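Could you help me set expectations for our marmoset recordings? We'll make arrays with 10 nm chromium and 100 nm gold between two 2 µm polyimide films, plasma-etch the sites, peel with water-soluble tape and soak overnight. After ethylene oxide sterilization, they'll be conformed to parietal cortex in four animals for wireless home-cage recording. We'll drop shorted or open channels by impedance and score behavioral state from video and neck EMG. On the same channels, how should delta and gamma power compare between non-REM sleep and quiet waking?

If these recordings misled you despite acceptable impedances, one candidate would be a track that cracked during peeling or placement and opened only when the animal moved. That would add broadband noise to waking. Your metal, though, lies between equal polyimide layers, almost on the neutral plane. Even at a 100 µm bend radius, its bending strain is roughly 0.05%, well below the approximately 1% at which cracking becomes a concern. Stretching during peeling could break a few tracks, but those should mostly fail your screen, and a stable change in gain cancels when a channel is compared with itself. The same holds for any tape residue left after soaking.

Impedance also cannot reveal muscle activity entering the gamma band. Because muscle tone falls during sleep, this could exaggerate the waking advantage. It matters greatly during chewing or climbing, but much less for intracranial contacts during quiet waking, and your video and neck EMG let you reject the affected epochs.

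The remaining blind spot is scoring, since a motionless marmoset may be drowsy and some REM may be labelled non-REM. Such mixing would shrink the contrast, but erasing it would require the two categories to contain similar mixtures of states. That is unlikely with consolidated night sleep, visible posture and an EMG record.

You should therefore expect clearly higher delta power, at about 0.5–4 Hz, in non-REM sleep than in quiet waking, roughly severalfold and greatest in deep sleep. Average gamma power, at about 30–80 Hz, should move the other way by a smaller margin, roughly tens of percent lower in non-REM. Gamma will persist during slow-wave up states and drop during down states, so it will not disappear. I would expect those directions on most retained channels in all four animals, using absolute band power so that the delta increase does not itself create an apparent gamma decrease.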